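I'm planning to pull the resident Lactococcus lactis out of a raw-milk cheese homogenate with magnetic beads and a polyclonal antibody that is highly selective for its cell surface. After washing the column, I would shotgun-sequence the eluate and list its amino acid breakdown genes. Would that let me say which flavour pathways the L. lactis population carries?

You would first need to show whose DNA is in the eluate. With Lactobacillus acidophilus, other species are captured even by a strongly selective antibody system, and a warm trypsin-EDTA treatment reduces them. For native lactococci, carry-over is a risk to check, and the treatment might damage your antigen.

Label one homogenate, bind the beads, wash, and divide it in two. Separate one half as you intended. Resuspend the other in 0.25% (w/v) trypsin-EDTA and incubate at 37 °C for 15 minutes immediately before the column. Copy those conditions together before adjusting any of them.

Estimate recovery from cytometry of each eluate and flow-through, using a fluorescent label on the target. Judge purity by plating and 16S sequencing as well, since cytometry can flatter a mixed sample and any one agar misses some species.

Adopt the treatment if purity rises and recovery holds. Wherever other organisms persist, credit L. lactis only with genes that you can place in its own assembled sequence.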